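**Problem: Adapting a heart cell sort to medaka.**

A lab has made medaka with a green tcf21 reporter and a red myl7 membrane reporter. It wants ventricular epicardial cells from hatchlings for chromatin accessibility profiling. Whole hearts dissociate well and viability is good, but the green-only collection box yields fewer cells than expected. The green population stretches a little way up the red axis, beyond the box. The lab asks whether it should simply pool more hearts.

Find out where the faintly red cells live before scaling up. In zebrafish larvae carrying tcf21:NLS-EGFP and myl7:mCherry-CAAX, part of the ventricular epicardium is weakly red. Excluding it depletes the ventricle's contribution and probably enriches the outflow tract. Extra hearts would preserve such a skew, and general epicardial markers would miss it. The evidence is limited to one zebrafish reporter pair at one stage, so medaka need their own check.

1. Use nonfluorescent and single-color hearts to set thresholds, then see whether the red tail persists among live green singlets.
2. Image intact hatchling hearts with confocal settings sensitive to dim red. In individual optical sections, count green-only and double-positive cells on the ventricle and outflow tract.
3. If the double-positive cells are epicardial, widen the box or give them their own tube. If the epicardium lacks red signal, keep the original box.
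4. Compare the double-positive fractions from imaging and sorting, and test an aliquot for sarcomeric transcripts, since real doublets remain possible.

To keep outflow tract cells out of the libraries, trim that region off before dissociation.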